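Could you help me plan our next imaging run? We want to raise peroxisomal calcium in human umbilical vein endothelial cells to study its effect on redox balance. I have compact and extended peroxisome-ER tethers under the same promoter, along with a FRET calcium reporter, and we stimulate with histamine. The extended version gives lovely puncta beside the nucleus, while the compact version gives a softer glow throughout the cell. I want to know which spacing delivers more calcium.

That soft glow suggests much of the compact tether is missing its target, while the perinuclear puncta suggest the extended one relocates peroxisomes. Either could change uptake regardless of spacing, and a shared promoter controls neither.

Start by masking peroxisomes with your reporter. Quantify tether fluorescence inside the mask, its share of the cell total, and organelle distance from the nucleus. Compare cells with similar on-organelle fluorescence and placement. If none overlap, you cannot separate these effects.

Next, challenge each tether to replace native attachment, since intact contacts can conceal unequal performance. Give ACBD5 or control siRNA three days ahead, then reporter with either tether or a non-bridging control one day ahead. Confirm knockdown by blot and detachment by tracking unstimulated peroxisomes.

Use 100 µM histamine in calcium-free buffer, collecting resting ratio, peak and rise for peroxisomes and cytosol. Test the tether-by-knockdown interaction across separate transfections.

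Matching is an untested precaution, so begin with a pilot. Describe any winner as the better construct unless electron microscopy shows different gaps with everything else, including contact extent, comparable.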